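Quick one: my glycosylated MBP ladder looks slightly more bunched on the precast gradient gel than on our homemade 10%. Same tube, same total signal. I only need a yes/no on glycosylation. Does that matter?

No, that doesn't matter for a yes/no call. A gradient gel fits a wider size range into the same distance, so the rungs often sit closer together than on a straight 10%. With the same tube and the same total signal, you're just seeing a difference between the gels.

Use whichever is more convenient. A ladder above the unmodified MBP band that is absent from a control lacking the transferase or glycan counts as a yes. If you ever want clearer spacing for a figure, use the 10% or run the gradient a little longer.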